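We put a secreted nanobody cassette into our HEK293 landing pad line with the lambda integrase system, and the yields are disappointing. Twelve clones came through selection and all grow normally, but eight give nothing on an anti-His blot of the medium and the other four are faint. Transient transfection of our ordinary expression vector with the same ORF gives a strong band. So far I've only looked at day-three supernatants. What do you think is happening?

Most likely you're seeing the drop from many plasmid copies to one integrated copy, leaving expression near the blot's detection limit. However, correctly targeted clones should be similar, so some may be incorrect integrants. The donor cassette could also be at fault, since your transient used another vector.

Transiently transfect the donor beside that vector, provided it has its own promoter. If it's weak, sequence it and fix the promoter, signal peptide or tag. Check both junctions in all twelve clones, then blot lysates alongside nickel bead captures from 5 mL of day-six medium. Signal mainly in lysate suggests trying another signal peptide.

If correct clones simply make little, use dense cultures and a CAG or intron-containing EF1α promoter. For milligram amounts, I'd use transient Expi293 cultures or a piggyBac pool.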